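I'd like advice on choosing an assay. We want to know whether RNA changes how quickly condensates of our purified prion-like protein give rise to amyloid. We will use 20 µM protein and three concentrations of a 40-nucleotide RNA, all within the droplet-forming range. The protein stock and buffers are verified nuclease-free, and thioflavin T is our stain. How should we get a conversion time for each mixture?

Most people would ask about RNA degradation, which your nuclease-free materials make unlikely.

I would focus on the fact that both your starting material and your product take up the stain. When that is so, inspecting individual objects may not separate the two, and fast and slow reactions can look alike.

All three mixtures should contain glowing droplets straight away. Those droplets may stay round and seem no brighter even as amyloid forms, an unexplained behaviour whose prevalence is unknown. If you waited for them to brighten, you might find no conversion anywhere and decide that RNA has no effect.

Use the half-time of a bulk fluorescence curve. Read sealed wells containing 10–20 µM dye at quarter-hour intervals from mixing, holding temperature and agitation the same throughout. Subtract a separate dye-plus-RNA blank for each concentration. For curves rising clearly above drift, calculate (F − F0)/(Fplateau − F0), where F0 is the fresh-condensate signal, and compare the times at which it reaches 0.5 across independent preparations. Finally, check each mixture, fresh and aged, for new unbranched fibrils by negative-stain electron microscopy.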